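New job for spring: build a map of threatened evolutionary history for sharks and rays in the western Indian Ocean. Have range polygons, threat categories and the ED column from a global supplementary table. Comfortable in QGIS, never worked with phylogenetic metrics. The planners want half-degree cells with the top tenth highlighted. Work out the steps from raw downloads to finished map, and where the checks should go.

I'd map the summed ED of threatened species in each cell, which you can do entirely in QGIS without a tree. ED is each species' share of the tree's branch length, in millions of years.

Start with the tables. Confirm that the column is ED, since EDGE already includes threat, and keep the global values. Match names across all three sources using Eschmeyer's Catalog of Fishes, watching for recent ray revisions. Every unmatched species needs resolving, or a flagged provisional score such as the genus median, because nulls silently drop out of sums. Keep Vulnerable, Endangered and Critically Endangered species, and save Data Deficient ones for a separate layer.

Check the table's methods too. Scores calculated on trees containing every species can be used as they are, but flag any imputed from relatives' scores. Like your own fill-ins, these can run high or low depending on the method. The bias is uncertain for sharks and rays, so rerun the finished map with flagged values halved and doubled, and check divergence dates for any species that changes the highlighted cells.

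Next, filter IUCN polygons to extant, native or reintroduced ranges, run Fix Geometries, clip to the agreed region and dissolve by species. Check a few familiar ranges, especially sawfishes, which have disappeared from much of their former distribution.

Create a 0.5 degree grid in EPSG:4326 and remove cells that are entirely land. Use Join Attributes by Location (Summary) with intersects to get the sum and count of ED. Check three cells by hand, confirming that each species counts once, and set empty sea cells to zero.

Find the 90th percentile across sea cells and outline those at or above it on a continuous colour scale, reporting any ties. Agree the boundary beforehand, because including more open ocean lowers the cutoff until much of the shelf qualifies. If planners only act within national waters, rank those cells alone.

Finally, compare the map with threatened species richness. They will probably look similar, so add mean ED to show where unusually distinct species occur. If endemics matter most, divide each ED by global range area before summing. If threat severity matters, sum EDGE scores. Rerun with Data Deficient species included and mark the cells that stay on top. State in the caption that polygons show possible presence, and save the workflow in Model Designer for the next Red List update.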